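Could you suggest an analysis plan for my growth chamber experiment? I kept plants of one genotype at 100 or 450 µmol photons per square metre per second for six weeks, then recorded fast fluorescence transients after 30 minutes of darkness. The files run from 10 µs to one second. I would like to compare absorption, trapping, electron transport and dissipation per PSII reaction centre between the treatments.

Excitation sharing between PSII units flattens the early fluorescence rise, lowering standard flux estimates. Growth light alters this sharing, which could create or reverse your treatment difference.

First, extract F50, F100, F300 (times in µs), FJ (2 ms) and the maximum Fm from every transient.

Next, calculate its curvature, C = (WE − W)/[VJ × W × (1 − WE)], using these terms:

- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- VJ = (FJ − F50)/(Fm − F50)

Finally, multiply its F50-based JIP-test fluxes by 1 + C. Test these model estimates alongside the originals, and flag any conclusion that changes.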